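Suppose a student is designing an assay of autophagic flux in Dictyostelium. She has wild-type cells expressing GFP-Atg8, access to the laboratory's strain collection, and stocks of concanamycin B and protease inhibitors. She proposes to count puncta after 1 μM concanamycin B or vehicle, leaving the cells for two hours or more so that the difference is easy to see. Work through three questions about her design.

**What could she miss by looking only at wild type?**

She could miss a drug response that does not depend on autophagy. Her dose takes around two hours to stop flux clearly, and that is also enough to mildly change puncta counts in the atg1 knockout, where autophagosomes cannot form. This does not by itself show that wild-type comparisons are distorted.

**How should she test an exposure?**

She should treat wild type and the knockout, each with GFP-Atg8, with inhibitor and vehicle for more than one duration, in independent repeats. She then subtracts vehicle from inhibitor counts for each strain. The knockout's change matters if it is appreciable compared with the wild-type effect she wants to interpret.

**Which treatment should she try first?**

She can use 1.5 hours of her concanamycin dose as a compromise. Alternatively, one hour of EDTA-free protease inhibitor cocktail at 2.5 times the manufacturer's recommended concentration roughly doubles wild-type puncta, with almost no accumulation in the knockout. She should start with either and resist extending it merely for a bigger signal.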